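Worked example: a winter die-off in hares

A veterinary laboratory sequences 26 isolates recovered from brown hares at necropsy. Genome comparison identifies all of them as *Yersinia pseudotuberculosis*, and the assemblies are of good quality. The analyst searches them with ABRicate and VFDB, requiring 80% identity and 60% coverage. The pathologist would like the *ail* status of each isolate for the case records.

Whether a database search can be read at face value depends on how closely its reference resembles the gene in the organism at hand. In *Y. enterocolitica*, these settings can overlook *ail* in all carriers, probably because the database represents it with another species' version. Absence in that species should be reported only after a same-species carrier has tested the search and annotation has confirmed the calls.

The hare isolates, however, are *Y. pseudotuberculosis*, whose *ail* this screen does detect. The ordinary procedure is appropriate, and there is no reason to build a new database or relax the cutoffs.

Combine the individual reports with `abricate --summary`, and score an isolate as positive when it has an *ail* hit meeting both thresholds. Look over the identity and coverage values as you would for any gene. Because this species normally carries *ail*, an isolated blank or partial hit deserves the routine check for a contig break. Then send the pathologist the table, stating the species, software and database versions, and both thresholds.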